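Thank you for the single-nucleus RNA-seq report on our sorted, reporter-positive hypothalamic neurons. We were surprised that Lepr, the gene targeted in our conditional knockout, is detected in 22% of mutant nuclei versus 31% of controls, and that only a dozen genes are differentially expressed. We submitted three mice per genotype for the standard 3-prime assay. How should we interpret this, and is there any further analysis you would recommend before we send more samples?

Detecting Lepr in 22% of mutant nuclei does not mean the knockout failed. Most conditional alleles remove only a small part of the gene, leaving the rest transcribed. The 3-prime assay rarely reads that part, and nuclear libraries contain many intronic reads, so a nonfunctional transcript still counts as Lepr. The drop from 31% could reflect lower transcript abundance or sequencing depth, and it does not measure deletion efficiency.

A dozen differentially expressed genes is also plausible. Three mice per genotype will reveal mainly large changes, and a response in one subtype is diluted when different hypothalamic neurons are pooled. Many effects of leptin also depend on feeding state. With some Cre drivers, labeled cells can also retain a working copy of the gene, which would dilute the effect further.

Before sending more samples, I would reanalyze the existing data in three ways. First, inspect Lepr read coverage by genotype, since loss of reads over the floxed exon would support deletion, although coverage may be too sparse to tell. Second, compare depth, subtype proportions and Lepr detection mouse by mouse, checking for an outlier or a sex or batch imbalance. Third, sum counts per mouse within each Lepr-expressing subtype and test with edgeR or DESeq2. Look particularly at Socs3, and at Agrp, Npy and Pomc if those populations are present.

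The most decisive check is at the bench. Fast a few mice of each genotype overnight, inject leptin at 1 to 5 mg/kg intraperitoneally, and perfuse 45 minutes later for phospho-STAT3 staining. Reporter-positive cells should respond in controls but not mutants, with neighboring unlabeled cells serving as an internal control. Count the fraction that respond, even if this allele deletes well with another driver. Alternatively, quantify the floxed exon by genomic qPCR on sorted nuclei, or use BaseScope against that exon.

If many mutant cells still respond, the reporter is overstating deletion, and a flox/null cross should help. If signaling is lost, your result stands for these conditions. For greater sensitivity, I would then send five or six mice per genotype, matched for sex and collection time, ideally after a leptin challenge.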